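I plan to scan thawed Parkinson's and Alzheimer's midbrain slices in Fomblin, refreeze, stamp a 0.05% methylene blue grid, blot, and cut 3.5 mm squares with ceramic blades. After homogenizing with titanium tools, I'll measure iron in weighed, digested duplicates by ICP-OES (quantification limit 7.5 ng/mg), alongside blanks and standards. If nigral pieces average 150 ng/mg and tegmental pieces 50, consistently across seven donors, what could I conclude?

Let's put rough amounts on the board. A 3.5 mm square a few millimetres thick weighs about 30 mg, so we have 4.5 µg of iron in a nigral piece and 1.5 µg in a tegmental one. The concentrations are twenty and nearly seven times the quantification limit.

Could preparation create that 3 µg gap? A microlitre of stamp solution contains only 0.5 µg of dye, with iron merely a trace impurity, and ceramic and titanium should contribute very little. Fomblin is inert and a poor solvent for iron. Thawing and blotting lose some fluid, but most iron is held in ferritin and neuromelanin, and we would need to lose two-thirds selectively from the tegmentum.

Could the digest alter emission? We might see a bias of roughly 10%, largely shared by both regions, which is far short of threefold.

We can conclude that the nigra contains about three times as much total iron per unit tissue mass as the tegmentum in these donors, providing a sound regional map to compare with the scans. Whether either disease raised the iron is a separate question requiring unaffected donors, since healthy nigra is also iron-rich.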